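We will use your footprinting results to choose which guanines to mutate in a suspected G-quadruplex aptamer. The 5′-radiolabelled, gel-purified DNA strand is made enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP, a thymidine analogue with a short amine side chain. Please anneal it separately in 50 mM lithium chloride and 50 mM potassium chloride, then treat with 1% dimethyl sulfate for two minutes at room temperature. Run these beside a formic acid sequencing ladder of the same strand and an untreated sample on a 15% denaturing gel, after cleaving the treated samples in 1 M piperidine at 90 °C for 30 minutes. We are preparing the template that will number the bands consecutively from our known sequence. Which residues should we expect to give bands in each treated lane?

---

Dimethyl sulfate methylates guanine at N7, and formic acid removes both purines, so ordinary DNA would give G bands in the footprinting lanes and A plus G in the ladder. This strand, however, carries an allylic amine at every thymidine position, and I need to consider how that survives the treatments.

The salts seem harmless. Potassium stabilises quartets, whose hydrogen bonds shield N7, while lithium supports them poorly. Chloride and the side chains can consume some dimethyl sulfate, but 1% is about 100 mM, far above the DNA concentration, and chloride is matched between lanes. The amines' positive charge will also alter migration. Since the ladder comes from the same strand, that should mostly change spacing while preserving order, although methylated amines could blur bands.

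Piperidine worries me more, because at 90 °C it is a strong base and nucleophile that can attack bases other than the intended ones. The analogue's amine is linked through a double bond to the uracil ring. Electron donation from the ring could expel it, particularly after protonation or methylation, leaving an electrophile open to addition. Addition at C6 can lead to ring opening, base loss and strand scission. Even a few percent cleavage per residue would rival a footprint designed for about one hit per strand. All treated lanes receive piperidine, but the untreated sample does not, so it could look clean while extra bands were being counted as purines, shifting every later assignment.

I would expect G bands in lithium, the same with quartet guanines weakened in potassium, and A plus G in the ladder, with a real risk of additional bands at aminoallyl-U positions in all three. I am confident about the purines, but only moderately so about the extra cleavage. The route I have sketched also limits which control I can trust. If protonation or methylation starts the damage, a sample given piperidine alone might show nothing, so its silence would not justify removing those positions from the template. The same sequence made with ordinary thymine and put through both complete reactions would test the analogue's contribution whatever the mechanism.

My chemistry remains conjecture. Only experiment shows that this nucleotide is cut in both the acid and methylation reactions, and that knowledge rests on few observations. Such a band beside a protected guanine tract could easily pass for an exposed guanine.

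Number the ladder as A, G and aminoallyl-U, and the lithium and potassium lanes as G and aminoallyl-U, with quartet guanines fading in potassium. Run the thymine version alongside, comparing patterns because mobilities will differ, and leave analogue bands out when judging protection. I think this assignment is likely to hold, though I cannot predict how dark the extra bands will be.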